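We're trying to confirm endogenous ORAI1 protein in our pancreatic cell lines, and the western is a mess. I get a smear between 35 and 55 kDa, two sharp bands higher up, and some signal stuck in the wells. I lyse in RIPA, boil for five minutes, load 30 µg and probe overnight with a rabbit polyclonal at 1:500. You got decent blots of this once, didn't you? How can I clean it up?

I have no blots of my own, but I'd first stop boiling. ORAI1 is a membrane protein that can aggregate when boiled, which would explain the signal in the wells. Your smear may be real, since ORAI1 is about 33 kDa before glycosylation.

1. Lyse in RIPA with protease inhibitors on ice for 30 minutes, sonicate briefly and clear at 16,000 g for 15 minutes. Warm in sample buffer with 50 mM DTT at 37°C for 30 minutes.
2. Treat an aliquot with PNGase F, avoiding the usual boiling step. Genuine ORAI1 should collapse toward 33 kDa, possibly with the shorter isoform near 25 kDa.
3. Include a knockout or 72-hour siRNA sample, because ORAI1 antibodies often cross-react. The sharp upper bands are probably nonspecific if they persist.
4. If background remains, try 1:1,000 to 1:2,000 antibody in 5% milk with longer TBST washes.

On one 12% gel, compare boiled, unboiled, deglycosylated and deglycosylated knockdown samples at 30 µg each, plus a little ORAI1 overexpression lysate if available. A band that both shifts with PNGase F and fades with knockdown is convincing.

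If the signal is weak, enrich for membranes. If nothing fades despite good knockdown by qPCR, switch to a knockout-validated antibody.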